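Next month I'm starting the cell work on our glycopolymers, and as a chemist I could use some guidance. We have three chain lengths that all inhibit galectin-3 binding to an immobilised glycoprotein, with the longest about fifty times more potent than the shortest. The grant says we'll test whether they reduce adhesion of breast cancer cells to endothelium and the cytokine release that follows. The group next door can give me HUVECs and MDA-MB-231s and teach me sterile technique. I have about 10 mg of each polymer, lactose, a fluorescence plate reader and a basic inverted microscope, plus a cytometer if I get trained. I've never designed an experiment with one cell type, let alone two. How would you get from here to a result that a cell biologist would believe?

I'd build everything around a static adhesion assay, adding cytokines once that works. Spend the first fortnight learning to grow both cell types, keeping HUVECs below passage 6, and confirm surface galectin-3 by cytometry with a neighbour's help. Test the polymers for endotoxin, which activates HUVECs, and check viability of both cell types after 24 hours at your top dose.

Grow HUVECs to confluence in gelatin-coated, black, clear-bottomed 96-well plates. Detach the MDA-MB-231s with EDTA to preserve surface proteins, label with 2 µM calcein-AM for 30 minutes, and wash. Preincubate them with polymer for 30 minutes, then add 20,000 per well in 100 µL of low-serum medium. After 30 minutes at 37 °C, read fluorescence (485/520 nm), wash gently three times and read again to get the fraction bound. Check under the microscope that the monolayer survived.

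Before spending polymer, compare 50 mM lactose with sucrose, its osmotic control, on resting HUVECs and ones activated with TNF (10 ng/mL, four hours). If lactose does nothing, try adding recombinant galectin-3 at 1 to 5 µg/mL, since integrins may be dominating adhesion.

Then test six threefold dilutions of each polymer, starting near 100 times its binding IC50 if stocks allow. At 1 mg/mL, a triplicate series uses about 0.5 mg. Run three independent experiments on different days, each counting as one replicate, and compare potency per sugar as well as per chain. The controls that will most convince a biologist are a matched polymer bearing a nonbinding sugar and galectin-3 knockdown, with the inhibitor TD139 as an easier alternative. Make that control polymer now.

Your potency ranking may not hold on cells, because a long multivalent chain could bridge galectin-3 on two cells and increase adhesion. Look for clumps before washing, and if adhesion rises at any dose, check whether lactose, which cannot bridge, removes the increase.

For cytokines, co-culture without TNF for 6 and 24 hours at one effective dose, then measure IL-6 and IL-8 by ELISA. Include each cell type alone, with and without polymer, because both secrete these cytokines. You need co-culture to exceed their sum before claiming there is an induced response to inhibit.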